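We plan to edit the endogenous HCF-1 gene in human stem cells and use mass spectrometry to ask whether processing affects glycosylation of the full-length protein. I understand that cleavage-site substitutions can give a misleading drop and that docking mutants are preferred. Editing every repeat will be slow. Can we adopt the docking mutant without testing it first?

No, test it first. In an overexpressed single-repeat fragment, cleavage-site substitutions reduce upstream glycosylation while docking mutations leave it nearly unchanged. Full-length protein at native abundance goes beyond that evidence.

Compare replicate wild-type, cleavage-site and docking-mutant lines with matched expression, verifying that cutting is blocked. If the docking mutant preserves glycosylation, keep it and confirm by removing the recognition sequences entirely. If it lowers glycosylation too, you must distinguish failed recruitment from failed cleavage before drawing conclusions. Put all three genotypes in your editing budget.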